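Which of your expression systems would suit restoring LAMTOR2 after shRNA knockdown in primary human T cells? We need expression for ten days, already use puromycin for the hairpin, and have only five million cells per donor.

I'd use a lentiviral vector expressing shRNA-resistant LAMTOR2 from an EF1α promoter, with GFP or truncated NGFR as the marker. Integration maintains expression through ten days of division, and neither marker needs a second antibiotic. Make silent changes across the hairpin site, or simply use the coding sequence if the hairpin targets the 3′ UTR.

Activate with CD3/CD28 and IL-2, then co-transduce both viruses 24 hours later, starting at an MOI of about 5 each. Begin puromycin after another 48 hours and gate on the marker. Half a million cells per condition covers control and LAMTOR2 hairpins, each with empty or rescue vector.

If double transduction is poor, put the hairpin and cDNA in one vector. Electroporated mRNA only suits experiments lasting a few days. If LAMTOR2 expresses but doesn't rescue, try co-expressing LAMTOR3 before blaming the hairpin, since the added protein may be short of its stabilising partner.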